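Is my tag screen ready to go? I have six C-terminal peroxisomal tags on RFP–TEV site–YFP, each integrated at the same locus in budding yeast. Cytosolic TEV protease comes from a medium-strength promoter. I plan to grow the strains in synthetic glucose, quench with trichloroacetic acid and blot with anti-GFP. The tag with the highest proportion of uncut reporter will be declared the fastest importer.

Best answer: Look at what you're assuming about the time between import and harvest. The design treats a compartment as a refuge from an enzyme. Wherever cargo enters without unfolding, a bound enzyme can potentially come along, and then the amount of product tells you about reactions on both sides of the wall.

Peroxisomes accept folded proteins together with their partners. Imported reporter can still be cleaved, probably because TEV enters on it, although that route hasn't been shown directly. Your uncut proportions will understate import and bunch together, so you could discard a tag ten times better than its neighbours. The acid protects only what is still intact at harvest.

Keep the strains and change the readout. An early cut strands RFP in the cytosol, while a late cut leaves it in the organelle. Dilute overnight cultures 50-fold, shake for six hours at 30 °C, and image live cells by confocal microscopy with fixed settings and no saturated pixels. Outline peroxisomes using YFP, subtract background, and calculate B, the mean RFP brightness inside them over that in the cytosol.

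Brightness reflects concentration, so weight it by volume: f = Bv/(Bv + 1 − v), with v about 0.0085. Rank the six by f at a single protease level, changing the promoter if necessary so that RFP is measurable in both compartments.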